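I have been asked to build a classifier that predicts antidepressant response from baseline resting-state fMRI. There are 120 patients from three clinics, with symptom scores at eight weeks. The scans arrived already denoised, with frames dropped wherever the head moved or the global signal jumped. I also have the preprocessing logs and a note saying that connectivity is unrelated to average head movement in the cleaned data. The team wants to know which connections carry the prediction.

Before training anything, I need more than that note. Averaging movement over surviving frames hides how much each patient lost, and my classifier could learn that loss. Within each clinic, I'll correlate every connection across patients with mean displacement, number of dropped frames and proportion retained. Then I'll shuffle each measure across patients to get null correlations. I want the observed and null densities to share over 95% of their area for all three. If any falls short, I'll revisit denoising or exclusions and retest, settling this before I look at treatment response.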